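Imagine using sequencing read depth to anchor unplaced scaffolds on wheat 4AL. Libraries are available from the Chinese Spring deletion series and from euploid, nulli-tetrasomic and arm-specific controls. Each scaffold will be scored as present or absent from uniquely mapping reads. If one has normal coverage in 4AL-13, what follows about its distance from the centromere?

A true terminal deletion keeps only sequence inside its breakpoint. A scaffold at position x therefore has coverage when x < b, the breakpoint's position. For any more distal breakpoint c, x < b implies x < c, so that line must show coverage too.

Coverage alone cannot establish x < b, because 4AL-13 also retains near-tip sequence. Nor can published fraction lengths establish b < c, since several on 4AL are misordered.

Hence, order the lines from many scaffolds' patterns, and anchor this scaffold proximally only if every less deleted line covers it. Otherwise, position it from the remaining lines.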